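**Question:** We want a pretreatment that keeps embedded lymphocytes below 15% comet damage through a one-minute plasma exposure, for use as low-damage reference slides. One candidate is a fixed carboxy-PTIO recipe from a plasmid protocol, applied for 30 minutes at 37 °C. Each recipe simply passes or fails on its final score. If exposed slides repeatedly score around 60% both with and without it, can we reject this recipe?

**Best answer:** Equal damage with and without a protective agent is often ambiguous, because the agent may have prevented some breaks while causing others. That could be happening here. Carboxy-PTIO protects naked DNA but can itself produce about that much damage in lymphocytes. Results differ in other cells and assays, so anyone asking whether nitric oxide causes the breaks must check unexposed cells given scavenger alone.

However, the ambiguity only matters when the conclusion depends on the source of the damage. Yours depends on the total. Whether plasma or pretreatment broke the DNA, a slide at 60% misses a 15% limit, and no additional control could turn it into a pass.

So yes, record that this recipe fails your specification and move to the next candidate.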